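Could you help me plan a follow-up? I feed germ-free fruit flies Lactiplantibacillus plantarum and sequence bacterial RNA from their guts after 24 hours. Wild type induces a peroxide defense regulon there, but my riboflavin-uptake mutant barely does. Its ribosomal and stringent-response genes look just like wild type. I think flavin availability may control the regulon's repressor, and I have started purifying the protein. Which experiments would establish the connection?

Before doing more purification, find out whether your mutant can still induce anything in the fly. Quiescent bacteria would miss the peroxide response too, and those normal transcripts only describe RNA proportions, which can persist with little synthesis.

Put a fluorescent reporter with an unrelated inducer into both strains and check it in broth. Pulse separate groups of flies soon after feeding and at 24 hours, including vehicle controls. The early pulse verifies delivery and reporter function. Label all bacteria independently, set the cutoff from vehicle, and compare positive cells divided by total cells with time-matched wild type in each replicate. Plate guts alongside, since death also abolishes the signal.

Viable mutants that respond only early are quiescent. If they still respond late, pursue your repressor or local gut conditions. If wild type fails, the assay tells you nothing.

Afterward, delete the repressor in both backgrounds. A double mutant with high expression in broth but low expression in flies rules it out. Test riboflavin supplementation and complementation separately, remembering that rescue only implicates shortage. The precedent is limited to one species in macrophages, so claim just reduced expression for now.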